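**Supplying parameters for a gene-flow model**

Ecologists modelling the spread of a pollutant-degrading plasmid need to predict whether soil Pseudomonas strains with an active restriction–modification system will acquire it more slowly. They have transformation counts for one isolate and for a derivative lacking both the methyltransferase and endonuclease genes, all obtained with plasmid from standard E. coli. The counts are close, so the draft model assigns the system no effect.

Such counts arise from plasmids surviving all of a recipient's defences, and a deletion can alter more than one. Removing a methyltransferase may release a silenced nuclease that cuts methylated DNA. The derivative then rejects E. coli plasmid for a new reason, and the model treats a strong barrier as absent. The prevalence of this effect is unknown, so check the isolate.

Obtain the parameter from a mutant with only the endonuclease inactivated. Divide its transformants per microgram by the wild type's, using plasmid with unprotected sites, and carry an interval calculated on log efficiencies into the model.

To assess the old counts, give all three strains plasmid prepared from E. coli, the wild type and the double deletion. Suspect a replacement barrier if the double deletion strongly prefers its own plasmid to the wild type's. Restoring its methyltransferase during competent-cell growth should then help only methylated plasmid, relative to an empty vector.

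If both mutants agree across sources, the old estimate stands. Until then, treat the parameter as undetermined.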